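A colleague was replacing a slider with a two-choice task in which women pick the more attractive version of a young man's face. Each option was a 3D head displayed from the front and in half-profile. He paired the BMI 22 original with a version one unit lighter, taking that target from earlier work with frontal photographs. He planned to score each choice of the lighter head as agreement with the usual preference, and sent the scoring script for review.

The scoring key may point the wrong way. Its target comes from photographs, and the optimum for two-view 3D heads tends to lie about one and a half BMI units higher, close to his original. Replacing the slider with buttons does not make that target portable. He should anchor on two-view 3D data, even from different raters, or provisionally add 1.4 to the photographic optimum. Because that estimate rests on narrow evidence from adjustment tasks, he should pilot pairs on both sides of 22 in both formats before fixing the key.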